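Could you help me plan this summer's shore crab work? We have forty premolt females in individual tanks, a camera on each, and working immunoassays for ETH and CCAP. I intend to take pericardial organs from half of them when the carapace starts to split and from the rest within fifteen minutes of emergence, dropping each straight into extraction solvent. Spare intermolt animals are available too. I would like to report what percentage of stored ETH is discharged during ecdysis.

Most ETH in these organs sits on the anterior and posterior bars beside the branchiocardiac veins, which are easily left behind in molting crabs. Missing them can look like a 95% discharge. CCAP will not warn you, because it also fills the ventral trunks, and only a marker confined to the same sites could. I would proceed as follows.

First, locate both peptides by whole-mount double labeling. In your spare crabs, compare whole organs with deliberately trimmed ones to size the artifact.

During the experiment, inspect every organ before it touches solvent. This matters most, since the tissue will be nearly transparent and very delicate. Reject any with incomplete bars, and tally rejections for each stage. Calculate 1 − after/before from intact organs only, in pmol per organ. Stain a few separately to look for terminals that are present but emptied.

Also take closely staged hemolymph samples, confirming ETH identity by HPLC co-elution. Expect roughly 2 nM shortly before emergence finishes.

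A real fall in stores remains unproven. If you cannot verify the bars, report what you recovered, explain the possible tissue loss, and omit the percentage.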